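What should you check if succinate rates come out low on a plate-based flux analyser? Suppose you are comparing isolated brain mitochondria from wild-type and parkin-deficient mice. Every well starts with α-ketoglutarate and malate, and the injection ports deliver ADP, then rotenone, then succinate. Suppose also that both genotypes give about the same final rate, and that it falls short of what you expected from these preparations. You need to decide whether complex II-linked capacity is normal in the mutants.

Look first at what was in the wells before any injection. In mouse brain mitochondria, an α-ketoglutarate/malate start leaves the later succinate rate roughly 40% or more below that after glutamate/malate, even with rotenone present. It can also conceal a genotype difference of about a fifth, so your matching rates do not show normal capacity.

Oxaloacetate inhibits succinate dehydrogenase, and more of it may accumulate through transamination, although α-ketoglutarate could instead be competing with succinate for entry. I would give up the oxaloacetate idea if clearing that metabolite left the rate just as low. You need not settle this to correct the assay, since changing to glutamate raises the rate on either account.

1. Load a new plate with 10 mM glutamate and 2 mM malate, omitting α-ketoglutarate.
2. Inject ADP, rotenone and succinate as before.
3. Compare absolute succinate rates per milligram of protein, alongside any respiratory control ratios.

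Label the old values with their starting substrates, and do not multiply them by a correction factor, which cannot bring back a concealed difference. Judge the mutants on the new plate.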